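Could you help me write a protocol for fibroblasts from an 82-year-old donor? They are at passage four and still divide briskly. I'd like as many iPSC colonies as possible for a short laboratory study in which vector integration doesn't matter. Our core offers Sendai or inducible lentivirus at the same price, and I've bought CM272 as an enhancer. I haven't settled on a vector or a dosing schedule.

Senescence is the obvious concern at that age, but briskly dividing cells are a good start.

Your two open choices aren't independent. A helper compound that also puts cells on antiviral alert may suppress a vector that relies on continuous RNA copying, and then there are no factors for it to help.

CM272 induces interferon response genes, and Sendai is such a vector. Given after transduction, the drug can wipe out colony formation, probably through that response. Picking Sendai for its efficiency could leave you with empty plates and the false impression that this donor is too old.

Order the inducible lentivirus, with which CM272 roughly triples colonies without altering transgene expression. Give 200 nM for the 48 hours immediately before doxycycline, having checked that it lowers H3K9me2 and spares growth. If you end up with Sendai, omit the drug. Extra wells are unlikely to rescue the pairing, and pretreatment with washout is untested, with antiviral genes already induced by 48 hours.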